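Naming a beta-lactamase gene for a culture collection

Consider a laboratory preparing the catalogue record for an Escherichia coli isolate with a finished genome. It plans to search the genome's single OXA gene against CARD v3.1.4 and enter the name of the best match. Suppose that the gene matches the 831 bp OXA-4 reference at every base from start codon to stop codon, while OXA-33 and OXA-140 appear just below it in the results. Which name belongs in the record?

Check first that the best match spans both the whole gene and a full-length reference. Here it does, without a mismatch, so every position that distinguishes OXA-4 from its relatives is covered.

Best matches become misleading when the queries are short metagenomic reads. Such a read often fits several nearly identical references equally well, and retaining one hit can divide a single gene among several names. In CARD v3.1.4, OXA-33 and OXA-140 are shortened copies of OXA-4, and they take much of its signal in read-by-read searches. Those labels have to be traced to full-length alleles and checked before anything is named.

A complete gene from a finished genome presents no such tie. The two shorter entries rank highly because they are contained within OXA-4, but they account for only 768 and 705 of the gene's 831 bases. They are partial matches to the same locus, and there is no call for simulated reads or merged counts. The laboratory should accept the best match and enter OXA-4 in the catalogue.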